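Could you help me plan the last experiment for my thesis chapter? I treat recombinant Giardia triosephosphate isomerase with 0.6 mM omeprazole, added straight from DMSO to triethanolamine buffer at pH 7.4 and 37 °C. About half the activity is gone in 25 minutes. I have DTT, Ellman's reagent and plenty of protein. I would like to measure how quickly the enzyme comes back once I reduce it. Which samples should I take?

Allow for the likelihood that it won't come back. Your omeprazole never encountered acid, so the cleavable gastric disulfide is a poor guide. Cysteine may instead bond directly to benzimidazole C2, giving a thioether that DTT leaves intact.

1. Keep one reaction free of DTT. As it passes roughly 75%, 50% and 20% activity, transfer portions into 5 mM DTT and assay them repeatedly. The earliest portion helps separate stable modification from gradual damage.

2. Fit a recovery rate only if activity climbs. If it merely stops falling, you have scavenged free omeprazole.

3. Take thiol samples before DTT and 15 minutes afterward. Spin, desalt and redetermine protein, then read with Ellman's reagent in SDS in a 1 cm cuvette. Divide ΔA412 by (13,600 × monomer molarity).

If thiols and activity both stay down, report reduction-resistant modification. Both returning would favor a disulfide, while thiols returning alone would point to structural damage. Call the thioether a proposal, since its support is indirect, and probe it by reducing unfolded protein and running tandem mass spectrometry.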